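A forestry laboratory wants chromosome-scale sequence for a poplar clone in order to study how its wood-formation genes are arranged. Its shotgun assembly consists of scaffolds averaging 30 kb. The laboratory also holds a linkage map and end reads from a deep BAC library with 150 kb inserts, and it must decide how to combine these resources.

Such data arise because plasmid scaffolds stop at long repeats, whereas BACs carry far larger fragments. With a fivefold mismatch, even abundant BAC pairs pass over neighbors, producing intermeshed chains and an overlong assembly. Intermediate linking must therefore precede them. An existing, independent draft of a close, collinear poplar can provide it, even when fragmented, because the two assemblies mostly end in different places. Scaffolds that align uniquely and consecutively to one draft scaffold are joined when doubly supported. The draft contributes order and orientation, never nucleotides. BAC linking follows.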